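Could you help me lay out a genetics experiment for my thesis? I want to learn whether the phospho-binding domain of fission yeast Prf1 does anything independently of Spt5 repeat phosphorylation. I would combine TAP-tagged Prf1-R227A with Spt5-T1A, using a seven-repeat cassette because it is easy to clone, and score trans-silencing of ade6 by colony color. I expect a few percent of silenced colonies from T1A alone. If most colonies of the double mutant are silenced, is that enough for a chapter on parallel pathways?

It would not be enough, because the cassette adds a mutation of its own by removing eleven of the eighteen repeats. This combination is strongly synergistic at seven repeats, yet resembles the single mutants at native length. The usual controls miss the difference: the short, unsubstituted array looks wild-type, and T1A alone gives a few percent at either length.

1. Order a synthetic eighteen-repeat array with T1A in every repeat, and integrate it at the endogenous spt5 locus. This matters more than anything else below.

2. Build wild type, each single mutant and the double in the same reporter background. Also pair wild-type Prf1-TAP with every array allele you use, because the tag can imitate the partner mutation.

3. Plate the genotypes side by side, at about 1,000 cells each in three or four replicates. Report silenced fractions with their uncertainty.

4. Call the single-mutant fractions a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). When both fractions are small, a nonsignificant difference may still leave additive effects possible.

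5. Read the result alongside binding evidence and a second phenotype, such as cell separation. Compare that phenotype with the tagged wild-type control before crediting anything to R227A. Epistasis supports a shared pathway. Synergy makes separate contributions more plausible, though two partial-function alleles in one pathway can also produce it.

6. If you also make the short double mutant, run it beside the native-length one with the same controls. Add R227A on the short, unsubstituted array, since the synergy may require all three changes or only shortening and the partner mutation. How length exerts its effect is unknown.

Build the chapter around the eighteen-repeat comparison, and make no parallel-pathway claim from synergy that appears only at seven.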